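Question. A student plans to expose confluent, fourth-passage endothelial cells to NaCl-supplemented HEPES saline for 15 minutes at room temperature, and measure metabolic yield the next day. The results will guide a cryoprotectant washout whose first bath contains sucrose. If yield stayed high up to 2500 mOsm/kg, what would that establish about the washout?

Model answer. The tolerance would be measured with one substance and relied upon with another. Such a transfer holds only if the property they share is all that matters, which a test of one substance cannot show. The shared property here is osmolality. If the sugar bath does harm beyond drawing out water, the salt result will promise too much, and cells will be lost in a washout thought to be safe.

The result would therefore establish tolerance of NaCl alone. Salt is not necessarily the worst case, since endothelial monolayers can fare worse in sucrose at the same nominal osmolality. This is unexplained and not seen by every laboratory, so the student should test it. Add a matched sucrose series to the same plates, verify both by osmometry, choose an osmolality at which neither has appreciably reduced yield, and confirm it with the complete washout.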